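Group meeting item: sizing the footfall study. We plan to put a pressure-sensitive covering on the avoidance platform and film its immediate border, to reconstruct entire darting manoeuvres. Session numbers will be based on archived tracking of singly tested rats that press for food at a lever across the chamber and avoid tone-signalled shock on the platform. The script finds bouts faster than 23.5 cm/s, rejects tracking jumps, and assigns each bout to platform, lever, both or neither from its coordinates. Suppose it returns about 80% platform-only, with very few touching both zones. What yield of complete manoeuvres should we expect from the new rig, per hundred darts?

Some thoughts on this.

The tempting figure is eighty per hundred, on the reading that most darts are local movements on or beside the platform. The scarcity of bouts touching both zones seems to support that. Tracking jumps are already rejected, and single testing excludes identity swaps, so I have little reason to doubt the fast movements themselves.

But could the script return that result while your rig captured few whole manoeuvres? With categories of platform, lever, both and neither, platform-only appears to mean that a bout touched the platform zone and missed the lever zone. It need not have stayed near the platform. A dash from the middle of the grid would qualify.

The speed threshold makes this more serious. A rat could turn from the lever, exceed 23.5 cm/s only after leaving that zone, and brake on the platform. The script would call that platform-only even though the manoeuvre crossed the chamber. Few bouts would touch both zones precisely because animals move slowly at the ends of a run. Quick turns on the platform could also contribute, but a typical platform is small relative to a rat, leaving little room to accelerate and stop. I therefore think many of these bouts are arrivals or departures, with some footfalls beyond your covering. I am fairly confident of that, though the labels cannot give the proportion.

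Your archive can. Extend each bout backwards and forwards to near rest, overlay the proposed camera field and covering with allowance for body length, and count the fully contained trajectories for each rat. Count against the covering alone if you need pressure data for every step.

Expect about eighty darts per hundred to be at least partly recorded, and probably substantially fewer to be complete, possibly only a small minority. Size the sessions from the containment count, and hold off booking on the eighty.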